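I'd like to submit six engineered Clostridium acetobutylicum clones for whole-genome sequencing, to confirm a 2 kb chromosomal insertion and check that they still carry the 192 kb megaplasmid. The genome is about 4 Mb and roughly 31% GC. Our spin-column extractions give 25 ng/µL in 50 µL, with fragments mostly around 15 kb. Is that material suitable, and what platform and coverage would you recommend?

Yes, that material is suitable. You have 1.25 µg per clone, and 15 kb fragments will comfortably span a 2 kb insertion and its flanks. Confirm the concentration by Qubit, since NanoDrop can overestimate it, and look for A260/280 near 1.8 and A260/230 around 2. Some providers ask for 50 ng/µL, which a bead cleanup into a smaller volume will roughly reach.

I'd use Oxford Nanopore sequencing with current R10.4.1 chemistry at 50 to 100× coverage, or about 200 to 400 Mb per clone. All six fit on one MinION flow cell, though a commercial bacterial genome service is usually simpler. Request a PCR-free library without shearing, as amplification underrepresents AT-rich DNA, and include the parent strain to identify pre-existing differences.

Ask for raw reads and a de novo assembly. Confirm the insertion with reads spanning both junctions, and check for extra copies or vector backbone. The megaplasmid, pSOL1, should be covered along its whole length at a depth broadly similar to the chromosome. Much lower depth than in the parent suggests loss from part of the population, so extract from cultures close to your frozen stocks.

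If single-base changes matter too, add about 50× PCR-free Illumina data or choose PacBio HiFi at 30 to 50×, because Nanopore can miscall long A and T runs.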